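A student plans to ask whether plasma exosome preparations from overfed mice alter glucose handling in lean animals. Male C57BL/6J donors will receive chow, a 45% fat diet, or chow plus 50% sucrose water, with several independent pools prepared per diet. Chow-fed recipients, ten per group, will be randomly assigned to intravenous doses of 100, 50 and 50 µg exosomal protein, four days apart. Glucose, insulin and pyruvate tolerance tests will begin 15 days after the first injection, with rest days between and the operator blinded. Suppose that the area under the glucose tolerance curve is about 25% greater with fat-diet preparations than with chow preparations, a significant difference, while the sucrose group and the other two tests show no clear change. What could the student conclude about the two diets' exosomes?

I'll start with what the comparison holds constant. Recipients share the same diet, injection schedule and protein dose, and independent pools keep one odd preparation from standing in for a whole diet. The stated question is whether these preparations alter glucose handling, which that comparison addresses directly.

Could failed delivery mislead me? I have no evidence that functional RNA reaches any particular tissue, but a glucose tolerance effect doesn't require RNA to be the active ingredient. A general failure to deliver anything active would also not create a 25% difference. Unequal uptake could contribute, but with the same route and comparable recipients, it would itself be a property of the preparations. It would limit a claim about cargo without undoing the observed effect.

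I also ask whether equal protein cancels everything else. It needn't, because diet can change vesicle numbers and the lipoproteins that accompany them. Could carried-over fat or insulin simply disturb the test? The last injection is on day eight and testing starts a week later. Those small quantities should be long cleared, and the lipid is trivial beside daily food intake, so direct carryover is an unlikely explanation. A lasting biological response is more plausible, although assigning it specifically to vesicles would take a vesicle-depleted comparison.

The other results don't contradict this. Insulin and pyruvate tests probe different aspects of glucose control, have their own variability and are run on different days, so a moderate glucose intolerance can appear without clear changes in either.

I would let the student conclude that plasma exosome preparations from fat-fed donors impair glucose tolerance in lean mice relative to chow preparations, by about 25% in curve area at this dose and schedule. Sucrose-donor preparations had no detectable effect under the same conditions, which doesn't prove them inactive. Saying that the two diets differ requires a direct fat-versus-sucrose comparison, and the responsible component and tissue remain open.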